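A fungicide that barely slows its target enzyme might be written off as weak. Yet the usual assay for succinate dehydrogenase supplies extra quinone, an electron carrier that binds where certain fungicides do. The added quinone competes for that site, so the assay understates the compound's potency.

Something similar affects DNA detection with the CRISPR enzyme Cas12a. A guide RNA that leads it swiftly to its target in clean buffer can fall behind amid unrelated DNA, probably because the enzyme lingers at partial matches. In both cases, apparent performance depends on what else is occupying a limited partner.

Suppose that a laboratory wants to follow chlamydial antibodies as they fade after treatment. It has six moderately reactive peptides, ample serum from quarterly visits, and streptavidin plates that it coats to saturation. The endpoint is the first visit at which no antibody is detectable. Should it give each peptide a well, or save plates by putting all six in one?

The economical option makes six components divide one resource, and such arrangements tend to erase marginal signals. The well surface is the limited partner. For a patient who recognises one peptide, the other five take up room as the quinone and decoy DNA do. Fading responses could cross the cutoff early, making antibodies seem shorter-lived than they are.

The analogy has a limit, because supplying more antigen than antibody is no cure. Pooled peptides still typically give less signal than the serum's best one alone, probably because identical copies lie too far apart for both antibody arms to grip. Strong peptides can afford the loss, whereas moderate ones may sacrifice substantial sensitivity.

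This laboratory should choose separate wells. Findings on small pools vary between groups, so it can still audition one, running the same early and late sera in both formats with identical detection reagents. The pool needs its own cutoff from negative sera, and should be adopted only if it keeps the weak, late positives at matched specificity.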